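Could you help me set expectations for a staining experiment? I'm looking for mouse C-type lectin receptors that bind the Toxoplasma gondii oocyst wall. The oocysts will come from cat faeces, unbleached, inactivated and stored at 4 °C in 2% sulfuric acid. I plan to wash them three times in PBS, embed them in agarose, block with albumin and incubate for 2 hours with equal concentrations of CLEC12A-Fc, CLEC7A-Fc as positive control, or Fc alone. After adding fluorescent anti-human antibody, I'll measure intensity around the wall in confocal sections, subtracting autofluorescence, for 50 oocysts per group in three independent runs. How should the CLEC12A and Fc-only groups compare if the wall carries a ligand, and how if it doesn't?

Each fusion holds two lectin domains on an Fc tail, so the secondary lights up wherever the receptor finds an accessible ligand. Fc alone measures sticking by the tag and secondary, and confocal sections show where the signal sits.

CLEC12A does bind urate crystals, which makes urine contamination worth a thought. However, cats convert most uric acid to allantoin, and your material is faecal and washed. Any surviving crystals would appear as separate bright particles. To mimic wall binding, they would have to coat oocyst after oocyst evenly, which is very unlikely.

If the wall carries an accessible ligand, expect CLEC12A-Fc to give a rim following the wall, with intensity consistently above Fc alone in all three runs. If it doesn't, the two distributions should overlap near background after autofluorescence subtraction. CLEC7A-Fc should stain accessible wall β-glucan in either case, confirming that the staining worked. Keep imaging settings identical and compare the three run means, treating the 50 oocysts as subsamples within each run.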